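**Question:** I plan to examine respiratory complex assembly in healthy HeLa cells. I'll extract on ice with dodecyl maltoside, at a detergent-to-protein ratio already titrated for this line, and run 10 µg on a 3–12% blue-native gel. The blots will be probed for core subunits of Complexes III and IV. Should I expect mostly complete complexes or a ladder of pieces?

**Best answer:** Most people would warn about excess detergent, but your titration covers that.

The subtler issue is that complexes have to withstand the separation itself. A procedure that loosens weak contacts makes finished structures look unfinished. On blue-native gels this can happen to ATP synthase, whose F1 head is detachable by Coomassie G-250, which is why its assembly should be measured by high-resolution clear-native PAGE.

That error requires a dye-sensitive target, though, and your antibodies report on Complexes III and IV. Both are well suited to blue-native immunoblotting. Expect most of the signal in assembled complexes, with Complex III running as its normal dimer. Run the gel as planned, and read the bands in the ordinary way.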